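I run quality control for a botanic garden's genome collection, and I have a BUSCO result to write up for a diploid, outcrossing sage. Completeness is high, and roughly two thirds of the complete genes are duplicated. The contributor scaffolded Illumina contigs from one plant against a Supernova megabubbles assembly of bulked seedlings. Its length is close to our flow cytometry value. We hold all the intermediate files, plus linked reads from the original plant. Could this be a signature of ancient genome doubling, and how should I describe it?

The likeliest explanation is that alleles have been entered as separate genes. The seedling guide carries both haplotypes wherever Supernova phased them, and scaffolding can pass enough of that redundancy into clean contigs to duplicate most BUSCOs. Agreement with flow cytometry does not validate the length, because that measurement includes repeats that never assemble.

Your first priority is a trustworthy comparison assembly. Run Supernova on the original plant's linked reads, choose pseudohap2 output, and work with a single pseudo-haplotype. An outcrossing plant may still leave extra allelic copies in it. Measure its BUSCO duplication, search for half-depth regions, and compare the total length of scaffolds of at least 250 bp with a k-mer estimate from that plant. Avoid the seedling reads here, as mixtures violate the diploid model. If haplotigs are evident, run Purge Haplotigs and measure everything again.

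Next, run BUSCO on the contigs, the guide and each intermediate. A jump at scaffolding, with duplicates nearly always in pairs, fits retained haplotypes. Score any annotation too, using one isoform per locus.

Then let coverage decide. Sort BUSCOs into duplicated and single-copy sets according to the submitted assembly. Align the plant's raw reads to your nonredundant version and obtain a mean depth per gene, both keeping and dropping alignments of mapping quality zero. Calculate:

R = median depth of the duplicated set / median depth of the single-copy set

An R near one indicates false duplication. An R near two supports true copies that the smaller assembly collapsed, and those should be kept. Use a one-sided Kolmogorov-Smirnov test to ask whether the duplicated set runs deeper. Lacking an X chromosome as a control, you can check sensitivity by comparing full and half-subsampled reads.

Leave genome doubling out of the record unless depth supports the copies. If R is near one, replace the submission with the checked pseudo-haplotype.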